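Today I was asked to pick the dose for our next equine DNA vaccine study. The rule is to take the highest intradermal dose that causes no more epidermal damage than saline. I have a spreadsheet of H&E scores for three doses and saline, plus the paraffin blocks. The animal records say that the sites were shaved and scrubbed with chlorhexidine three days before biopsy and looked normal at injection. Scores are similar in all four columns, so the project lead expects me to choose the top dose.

Our rule only works if the saline epidermis was sound. I cannot assume that, because razor and scrub can leave a horse with microscopic ulcers and inflammation three days on, whatever the surface looked like. Four similar columns might mean four damaged sets of sites, with a dose effect buried among them.

So I will start with the slides, recoded, and score the epidermis separately from each dermal layer. I will also ask whether anyone saved prepared but uninjected skin or untouched skin. If the controls are intact, I can apply the rule. If ulcers run evenly through the prepared sites, preparation is my leading explanation, and I cannot certify any dose as safe for the epidermis. Ulceration above that background would still count against a dose.

Calprotectin counts might reveal a dermal response, but they would not settle the epidermal question. With ulcerated controls, I will request a small repeat using gentle clipping, shaving only at biopsy, and both extra controls. That preparation is unproven, so I want to see intact control sections before recommending a dose.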